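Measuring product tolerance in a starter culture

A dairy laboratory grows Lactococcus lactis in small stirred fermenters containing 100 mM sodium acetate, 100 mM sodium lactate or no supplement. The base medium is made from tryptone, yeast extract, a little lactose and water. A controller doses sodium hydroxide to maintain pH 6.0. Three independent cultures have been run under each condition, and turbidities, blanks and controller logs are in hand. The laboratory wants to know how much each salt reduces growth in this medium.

Begin by asking how pH was maintained. In tubes, it is often held with a strong buffer, such as 100 mM phosphate. A buffer that does no harm alone can still intensify or reverse the apparent effect of an organic acid, so those experiments need each acid tested without buffer and at several concentrations of it.

Here the controller maintains pH, and the recipe includes no added buffer. There is therefore none to interact with the supplements, and the standard comparison can proceed.

1. Inspect the logs to confirm that every vessel stayed near pH 6.0 and had the same temperature and stirring speed.

2. Choose one sampling time for all vessels. Use readings within the photometer's linear range, taken on diluted samples where necessary.

3. Subtract the matching uninoculated blank and multiply by any sample dilution factor. If the added base appreciably increased the culture volume, also multiply by the volume at sampling divided by the starting volume.

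4. For each independent culture, calculate relative growth as R = corrected turbidity with supplement ÷ corrected turbidity without supplement. Percentage inhibition is 100 × (1 − R), and a negative value indicates stimulation.

5. Show all three values for each salt, together with their mean and spread. To test for differences, fit corrected turbidity against treatment, with the starting culture as a blocking factor. Repeated samples from one vessel do not count as independent replicates.

6. Report the strain, medium, pH, supplement concentration and sampling time alongside the estimates.

The result describes the total effect of adding each sodium salt, over and above the lactate that the culture makes for itself. That is the quantity the laboratory asked for, and the existing runs are sufficient to estimate it.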